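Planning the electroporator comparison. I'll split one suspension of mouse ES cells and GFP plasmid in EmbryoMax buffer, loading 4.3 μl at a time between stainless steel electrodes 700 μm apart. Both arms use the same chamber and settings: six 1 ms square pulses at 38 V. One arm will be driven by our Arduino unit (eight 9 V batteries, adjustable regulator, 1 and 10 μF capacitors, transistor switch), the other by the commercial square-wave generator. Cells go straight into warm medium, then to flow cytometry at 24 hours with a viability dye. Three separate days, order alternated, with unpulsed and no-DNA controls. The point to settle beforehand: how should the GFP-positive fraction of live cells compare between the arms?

Let's sit with a cell between the electrodes. It sees 38 V across 0.07 cm, or about 540 V/cm, which puts roughly half a volt across the membrane at each pole. That is in the range for permeabilisation, and the field also drives plasmid against the membrane. The cell responds only to the waveform, so we need to know whether the batteries can hold it.

Our 4.3 μl covers about 6 mm² of electrode. Assuming saline-like conductivity, we get roughly 75 Ω and half an amp. The capacitors alone would drain with a time constant under a millisecond, but the regulator feeds them throughout the pulse. Eight fresh alkaline batteries provide about 72 V with perhaps 15 Ω internal resistance, so we lose around 8 V and retain plenty of headroom above 38 V. A suitably rated regulator and transistor can pass that current for a millisecond. We would need a sustained sag of several volts to change transfection appreciably, which is unlikely unless the batteries are tired or the regulator limits current. One oscilloscope trace across the filled chamber will confirm this.

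What else does our cell experience? Six pulses deposit roughly 0.1 J, warming the drop by at most about 6 °C, and there will be some pH change and metal release near the steel. These are tolerable with prompt transfer and are shared by both arms, provided the pulse spacing matches. Waiting in buffer is also balanced by alternating the order. The cell then reseals in warm medium and has ample time to express GFP by 24 hours.

We should expect about the same GFP-positive fraction of live cells in both arms, within day-to-day variation, with similar viability and essentially no GFP in the controls. The tiny chamber keeps the electrical demand within reach of the Arduino unit.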